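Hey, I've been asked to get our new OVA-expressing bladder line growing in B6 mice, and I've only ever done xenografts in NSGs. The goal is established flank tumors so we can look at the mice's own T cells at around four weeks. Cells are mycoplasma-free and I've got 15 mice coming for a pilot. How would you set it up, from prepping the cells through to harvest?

I'd use the pilot to test whether brief CD8 depletion keeps tumors growing for four weeks. Unlike NSGs, B6 mice can reject OVA-expressing cells, even at high doses. CD8 cells can recover by about three weeks and still infiltrate abundantly, probably because the tumor keeps supplying antigen.

Try four mice each at 3 million cells with anti-CD8, 3 million with isotype and 10 million alone, plus three with parental cells at 1 million. Confirm the line is B6-derived and match its sex, since females can reject male cells.

- Check OVA expression, then harvest low-passage cells at 70 to 80% confluence and over 90% viability. Wash twice in PBS to remove serum.
- Shave the flank and inject 100 µL subcutaneously, keeping cells on ice and using them within an hour.
- Give 200 µg anti-CD8 (2.43) or isotype intraperitoneally once, on day 0. Bleed on day 3, then weekly for recovery, using a noncompeting staining clone.
- Measure three times weekly, watching for regression in weeks two and three. Harvest early if tumors ulcerate or reach your size limit.
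- Collect tumor, draining node and spleen around day 28, once CD8 cells return. Digest tumors in 1 mg/mL collagenase IV with DNase for 30 minutes at 37°C.
- Stain with H-2Kb/SIINFEKL tetramer first, then viability dye, CD45, CD3, CD8 (KT15 works well), PD-1 and CD39. Check that tumors retained OVA.

Choose the lowest reliable dose, skipping depletion if unnecessary, since recovered cells may differ in repertoire or residency. If only parental tumors persist, suspect rejection, which growth in your NSGs would support, and try 50% Matrigel or a lower-expressing clone. If neither line grows, revisit cell preparation and strain origin.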